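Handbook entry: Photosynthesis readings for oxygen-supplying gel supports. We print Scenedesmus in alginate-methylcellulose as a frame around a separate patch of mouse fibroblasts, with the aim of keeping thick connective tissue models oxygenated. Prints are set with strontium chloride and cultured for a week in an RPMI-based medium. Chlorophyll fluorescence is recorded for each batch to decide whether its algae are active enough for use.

1. Have TRIS-phosphate (TP) algal medium ready before printing. Substitute 0.75 g/L sodium nitrate for its ammonium chloride, which harms mammalian cells.
2. Set prints in 70 mM SrCl₂ for ten minutes, then drain.
3. **Immediately cover them completely with TP for five minutes.** Algae sent directly into RPMI-based medium can look normal, then die over several days. The soak prevents this, for unknown reasons. A quick rinse helps little, and plain buffer is untested.
4. Change to 3:1 RPMI:TP with full-strength serum, supplements and algal trace elements. Use 100 µg/mL ampicillin, because penicillin/streptomycin harms algae.
5. Culture at 37 °C and 5% CO₂ under red light (590–660 nm, about 100 µmol photons/m²/s), since continuous white light can kill mammalian cells.
6. On days one, four and seven, record Y(II) = (Fm′ − F)/Fm′, where F is steady fluorescence in the light and Fm′ is the saturating-pulse maximum. Include unsoaked and TP-only prints to distinguish dying algae from recovering ones.
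7. Stain fibroblasts for viability with and without soaking, because the evidence covers only one algal strain paired with insulin-secreting cells.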